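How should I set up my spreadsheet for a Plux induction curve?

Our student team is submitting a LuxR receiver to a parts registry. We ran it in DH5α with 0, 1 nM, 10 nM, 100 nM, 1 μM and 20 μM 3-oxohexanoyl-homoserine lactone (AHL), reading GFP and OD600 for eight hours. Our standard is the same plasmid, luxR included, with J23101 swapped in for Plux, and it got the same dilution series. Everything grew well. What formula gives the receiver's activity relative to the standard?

Best answer: Point every row at one denominator, the J23101 wells with no AHL.

Pairing the wells by dose looks like good practice, but J23101 can be repressed when LuxR and AHL are both present. The loss may be modest from 10 nM to 1 μM, while at your top dose most of the activity could disappear. A fractional loss r multiplies your answer by 1/(1 − r). Your receiver could look several times too strong, and a curve that has leveled off could seem to keep climbing.

Here is the full workflow.

1. Verify that your swap preserved the ribosome binding site and promoter–reporter junction, as well as the backbone and GFP. Leave luxR where it is, since that matches its burden.
2. Make sure the zero-dose standard received the same solvent. If you later use cells that make AHL, drop luxR from the standard and measure its burden separately.
3. Subtract the fluorescence and OD backgrounds.
4. For each interval, divide the fluorescence increase by the elapsed time and the mean OD. Average over exponential growth to get S.
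5. Compute Relative Promoter Units as S(receiver at that dose)/S(standard at zero dose).
6. State in your entry that the standard carried LuxR and received no AHL.

Your other J23101 wells make a useful diagnostic. Calculate r = 1 − S(with AHL)/S(without AHL) at each dose. Then run J23101 without luxR, and PlacIQ with luxR, both with and without AHL. If only J23101 with both components drops, the repression is specific. If PlacIQ drops too, look for a global effect. Good growth doesn't clear you of repression.

Don't borrow anyone's percentage as a correction, because the evidence is slim and the mechanism is unknown. Also look at what drives luxR. If it is J23101, J23102 or J23104, give that promoter the same check.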